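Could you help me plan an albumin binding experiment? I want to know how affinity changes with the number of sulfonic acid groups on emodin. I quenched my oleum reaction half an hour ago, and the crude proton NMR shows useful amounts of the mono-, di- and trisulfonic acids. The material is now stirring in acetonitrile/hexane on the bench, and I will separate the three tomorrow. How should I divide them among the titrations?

Plan on having only one compound tomorrow. Sulfonation reverses once the crude is out of oleum, and in your solvent the di- and trisulfonic acids become a single monosulfonic acid within about three hours at room temperature. No disulfonated isomer survives to be collected.

Let the stirring finish, confirm by NMR of both layers and any solid, then purify and compare that product's binding with emodin's. The higher acids would need a fresh batch, separated without letting the acidic crude stand. Their stability afterward is uncertain, so check their identity before and after each titration.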